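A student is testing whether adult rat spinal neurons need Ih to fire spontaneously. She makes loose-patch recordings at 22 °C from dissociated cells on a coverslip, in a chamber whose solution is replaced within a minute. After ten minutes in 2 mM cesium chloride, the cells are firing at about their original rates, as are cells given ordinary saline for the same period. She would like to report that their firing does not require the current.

A hasty reading would wrongly call a neuron resistant if the blocker had not yet acted on it. Whether that can happen here follows from the steps between opening the valve and counting spikes.

The blocker must fill the chamber, cross any overlying tissue, and block the channel. Crossing a depth x takes a time on the order of x²/D, where D is the effective diffusion coefficient. This delay probably helps explain why 10 µM ZD7288 can need 70–90 minutes in thick, cool spinal slices, where exposure should be set by following the current itself.

These cells are dissociated, so x is essentially zero. The chamber fills within a minute, and cesium blocks Ih from outside within seconds of arriving. Ten minutes comfortably covers all three steps.

She can therefore analyze the recordings as usual, dividing each cell's final rate by its baseline rate and comparing with the saline controls. Ratios near one support her conclusion that these isolated neurons do not need cesium-sensitive Ih to fire. No longer application is called for.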